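# Strip the hidden inhibitor from recombinant human UDP-glucose dehydrogenase

Human UDP-glucose dehydrogenase purified from E. coli carries the inhibitor UDP-4-keto-xylose on about three quarters of its subunits. It survives high salt, dialysis and gel filtration, and holds the enzyme in an inactive hexamer, causing a lag that looks intrinsic. Neither specific activity nor SDS-PAGE reveals it. An on-column borate wash removes both inhibitor and lag while preserving activity.

Without this wash, expect the apparent Km to be about twice as high for UDP-glucose and very roughly ten to twenty times as high for NAD+. The inhibitor competes with UDP-glucose, raising its apparent Km. The NAD+ shift likely arises because activating the inhibited hexamer takes more NAD+.

Load the His-tagged enzyme onto a metal-affinity column and run each wash to baseline. Here, phosphate means 50 mM Na/K phosphate, pH 7.8.

1. Wash with phosphate containing 300 mM NaCl and 5 mM imidazole.
2. Wash with phosphate containing 1 M NaCl.
3. Wash with phosphate containing 10% glycerol.
4. Wash with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the nucleotide peak at 260 nm has passed. Preparing 20 column volumes is a starting guess. Omit glycerol, which complexes borate and lowers the pH.
5. Elute with phosphate containing 300 mM imidazole, then dialyze.

Expect the stripped hexamer to dissociate more readily and to retain mild negative cooperativity for NAD+.

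The wash works for the human enzyme on TALON cobalt resin; check it on other resins. Bench experience suggests that nematode and lamprey versions made in E. coli also carry the inhibitor, so check other homologs and their tolerance of pH 9.2. The usual purification remains appropriate for enzyme with neither nucleotide nor lag.

If you have a homolog, an inherited stock or a persistent lag, scan imidazole-free protein (about 7 mg/mL) in a short-path cuvette, boil it for one minute, cool, centrifuge and scan the supernatant for released nucleotide. Also look for a lag at 340 nm, preferably by stopped flow, using 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, with a separate sample preincubated for five minutes in 1 µM UDP-xylose as the human enzyme's positive control.

With matching path lengths, nucleotide per human subunit is (supernatant A262 / 9,820) divided by ((original A280 − supernatant A280) / 50,600). This should approach zero after stripping. If nucleotide remains, first try a longer wash. A lag without nucleotide points to another cause.

By default, include the borate wash whenever you prepare the human enzyme from E. coli for kinetic, binding or structural work.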